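A cell biologist would assume that more cytochrome c in the cytosol means more has leaked from mitochondria. In brain immune cells, however, the protein probably departs again in vesicles, so the leakier cell line can show less.

A pharmacologist might expect blocking background transporters to lower uridine in control cells. It can rise instead, possibly because the cells' own uridine can no longer escape. Either measurement is liable to depend on the exit as much as the entrance.

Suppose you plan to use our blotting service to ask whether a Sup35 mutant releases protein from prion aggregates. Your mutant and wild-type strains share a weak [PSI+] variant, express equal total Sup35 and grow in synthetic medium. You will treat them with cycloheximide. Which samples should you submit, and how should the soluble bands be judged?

Treat soluble Sup35 as the cytosolic protein, and aggregates as the vesicles that carry it off. They keep taking up monomer when translation has stopped, so a weak variant's soluble band fades. An active mutant may simply hold it steady and be mistaken for inactive.

Because captured protein rejoins its source, there is no separate exported fraction for us to assay. Instead, submit at least five cultures per strain, each as a starting sample and two 100-minute samples: cycloheximide alone, and cycloheximide with 3 mM guanidine hydrochloride to inhibit Hsp104. Judge the mutant's after/before ratio against wild type, and disregard whether it passes 1. Claim enhanced resolubilization only when it is significantly higher and guanidine significantly reduces it, so that the band fades again.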